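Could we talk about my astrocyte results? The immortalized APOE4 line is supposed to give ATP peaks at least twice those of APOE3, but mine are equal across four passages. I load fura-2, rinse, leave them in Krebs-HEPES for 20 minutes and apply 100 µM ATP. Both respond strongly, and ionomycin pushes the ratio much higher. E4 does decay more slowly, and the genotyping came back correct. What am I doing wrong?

My best bet is the serum-free Krebs-HEPES. In immortalized APOE astrocytes, removing serum can boost calcium entry and ER release in E3 cells, lifting their peak to the E4 level while E4 barely changes. This takes only two to five minutes, so working faster won't help. Slower E4 decay persists in saline, which fits your traces. Dye saturation is unlikely, given the headroom with ionomycin.

I'd work through the possibilities in this order:

1. Test the medium first, since not every pair of lines may behave this way. Compare both lines in your usual Krebs-HEPES and in the same buffer, or HEPES-buffered, phenol-red-free DMEM, with 10% FBS in the rinses, rest, bath and ATP solution. Load without serum, since its esterases cleave the AM ester, and measure background separately for each medium. If E3 falls with serum while E4 stays high, you have your explanation, and should record in serum from then on. Five minutes back in serum should also reverse the rise. Lipoproteins are the likely ingredient, so don't substitute B27 or lipoprotein-deficient serum, except to test that.
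2. Check whether 100 µM ATP is hiding a difference in sensitivity. Try 1, 3, 10, 30 and 100 µM on separate coverslips to avoid desensitization. Make ATP up just before use, particularly in serum, which degrades it.
3. Match the culture conditions. Serum lot, confluence and time since feeding all affect lipid handling, so use one lot, aim for the same density, and feed both lines 24 hours beforehand.
4. Consider drift in the lines. Correct genotyping doesn't establish expression, so blot for ApoE, test for mycoplasma and thaw early vials.

For the next session, run both genotypes in both media at 10 and 100 µM ATP, with three coverslips per condition, split over two days if needed. Ask the originating lab exactly what their cells sat in during recording, too.

Meanwhile, measure decay time and area under the curve in your existing traces, using each passage as a replicate. The slower E4 recovery may be a real phenotype even with equal peaks. If the peaks still match in serum, across three passages and a second lot, report that, and confirm the decay in an independent pair of lines before attributing it to APOE.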